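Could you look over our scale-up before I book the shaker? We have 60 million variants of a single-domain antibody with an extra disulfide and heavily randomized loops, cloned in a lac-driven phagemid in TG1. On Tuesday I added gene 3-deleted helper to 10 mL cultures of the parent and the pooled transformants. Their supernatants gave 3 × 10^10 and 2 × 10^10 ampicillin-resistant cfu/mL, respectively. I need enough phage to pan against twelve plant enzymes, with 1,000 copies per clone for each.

The standard route is to superinfect the TG1 culture, and its weakness is that libraries containing host-damaging variants can yield orders of magnitude less than their parent. Spread of those variants through F pili is a possible, unproven cause. When yields collapse like that, I would electroporate purified library DNA into F-negative cells carrying the helper plasmid.

However, Tuesday's test included your actual library, and it came within twofold of the parent. You have no collapse to correct, so stay with superinfection and spare your clones a second electroporation.

1. Size the batch from volume = copies × clones / titer. Each target needs 1,000 × 6 × 10^7 / (2 × 10^10), or 3 mL. Twelve need 36 mL, so a 300 mL culture leaves ample reserve.
2. Seed about 6 × 10^9 viable cells from the original stock into 2xYT containing ampicillin and 2% glucose. Grow at 37°C until the OD600 reaches 0.5.
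3. Add the same helper lot at Tuesday's ratio. Allow half an hour standing and half an hour shaking at 37°C.
4. Spin down the cells and resuspend them in 300 mL of medium with ampicillin and kanamycin but no glucose. Grow overnight at the pilot temperature with comparable aeration.
5. Clear the culture by centrifugation and titer on fresh TG1. Include kanamycin plates to measure packaged helper, and recalculate the input from the new ampicillin count.
6. Buffer and block the supernatant, then pan. These volumes are small enough that you should not need to concentrate it.
7. Infect TG1 with each eluate and superinfect again for the following round, titering every batch.

Save some starting plasmid and finished phage for sequencing, since a good total yield can conceal uneven representation. I would also confirm display before committing all twelve antigens, because titer alone cannot establish it.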